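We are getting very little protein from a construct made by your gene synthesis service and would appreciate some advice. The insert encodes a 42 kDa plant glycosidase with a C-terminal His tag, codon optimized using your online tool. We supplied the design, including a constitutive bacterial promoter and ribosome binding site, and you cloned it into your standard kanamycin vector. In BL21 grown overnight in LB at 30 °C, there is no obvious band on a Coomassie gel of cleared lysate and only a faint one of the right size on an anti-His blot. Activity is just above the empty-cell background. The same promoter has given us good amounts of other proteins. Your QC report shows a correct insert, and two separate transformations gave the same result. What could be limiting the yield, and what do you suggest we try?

The likeliest limit is folding. Plant glycosidases often aggregate in E. coli, and cleared lysate would miss that material. Run equivalent amounts of whole cells, supernatant and pellet on an anti-His blot, sampling both mid-log and overnight cultures.

If most is in the pellet, move to an inducible vector, such as pET in BL21(DE3), and induce at an OD600 of 0.6 with 0.1 mM IPTG overnight at 16 to 18 °C. An N-terminal MBP fusion is the next step. Also check whether your design retains a signal or transit peptide, which should be removed. If the native enzyme is secreted or vacuolar, it may need disulfides, making SHuffle cells worth trying.

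If every fraction is faint, suspect poor translation initiation. Codon optimization, including ours, can leave RNA structure that hides the ribosome binding site, even with a proven promoter. Recoding the first 10 to 15 codons to be more AT-rich, or adding the fusion, often helps. If that fails and your promoter is a short one at the very start of the insert, try restoring the upstream sequence from a construct that worked. RNA polymerase also contacts DNA upstream of the -35 box, so the junction with our vector could have weakened it.

Smaller bands or a stronger mid-log signal suggest degradation, so harvest earlier with protease inhibitors. Slow growth suggests that constitutive expression is selecting for nonproducers, which induction also addresses.

We would try the mature sequence as an inducible MBP fusion first. If it remains inactive, it may need glycosylation to fold, and secretion from Pichia pastoris is the best fallback.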